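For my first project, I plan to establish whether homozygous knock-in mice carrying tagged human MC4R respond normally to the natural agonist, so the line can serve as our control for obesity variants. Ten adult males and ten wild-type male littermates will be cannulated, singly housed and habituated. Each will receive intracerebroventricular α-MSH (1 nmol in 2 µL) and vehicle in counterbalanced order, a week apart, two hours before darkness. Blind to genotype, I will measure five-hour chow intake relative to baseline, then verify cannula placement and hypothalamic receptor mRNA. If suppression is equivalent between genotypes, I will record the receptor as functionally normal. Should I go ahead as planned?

We need equal suppression to mean equal receptor function. Counterbalancing and a week's washout deal with order and carryover for a short-lived peptide, while habituation, vehicle injections and placement checks cover stress and missed ventricles.

Now we follow the dose. One nanomole in roughly 40 µL of mouse cerebrospinal fluid gives about 25 µM, whereas α-MSH activates MC4R at nanomolar to tens of nanomolar concentrations. Clearance, degradation and limited penetration will lower tissue exposure by an amount we can only guess, but even a hundredfold loss leaves 250 nM. Accessible receptors could therefore be near saturation early on, and receptor reserve lets a response reach its maximum without full occupancy. A tagged receptor with severalfold lower potency or surface expression might suppress feeding just as well as the native one.

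Would five hours expose the difference as the peptide clears? Possibly, but if the half-life is around twenty minutes, a fourfold potency loss shortens the effect by only forty minutes, which cumulative intake could easily hide. If suppression varies between mice with a standard deviation of, say, twenty percentage points, ten per genotype gives a 95% interval of nearly twenty points either side of the difference. Nor does normal mRNA settle it, because a tag can impair trafficking or coupling without altering transcription.

There is thus a real risk that this single dose would pass a partly impaired receptor as normal, compromising every later variant comparison. We should instead run a counterbalanced dose series in the same mice, for example vehicle, 0.03, 0.1, 0.3 and 1 nmol, with an equivalence margin fixed beforehand. We would call the α-MSH response normal only if the genotypes agree within that margin at doses that suppress wild-type feeding submaximally.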